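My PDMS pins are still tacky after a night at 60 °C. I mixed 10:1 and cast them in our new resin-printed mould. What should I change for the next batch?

The mould is almost certainly inhibiting the cure. Residual photoinitiator and uncured resin can poison the platinum catalyst, whereas 10:1 PDMS should normally set within a few hours at 60 °C.

For the next batch, I would treat the mould as follows:

- Wash it in two changes of fresh isopropanol and dry it fully.
- Post-cure it under UV for 30 to 60 minutes, making sure that light reaches the cavities.
- Bake it empty for 24 to 48 hours at 60 to 80 °C, staying within the resin's temperature limit to avoid warping.

Then mix by weight for a few minutes, degas, and cast one trial pin, with a little of the same mix in an aluminium dish alongside. If only the pin stays tacky, the mould needs longer baking. If both do, check your mixing, the age of the curing agent and any contact with latex gloves.

Some resins keep inhibiting despite treatment. In that case, have the mould coated with parylene, or switch to machined aluminium or PTFE. For friction pins, you can also punch them from a sheet cast in a polystyrene Petri dish, which gives a smoother face without print lines.

Discard the tacky pins, since further baking rarely restores an inhibited surface, and clean their residue out of the cavities before recasting.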